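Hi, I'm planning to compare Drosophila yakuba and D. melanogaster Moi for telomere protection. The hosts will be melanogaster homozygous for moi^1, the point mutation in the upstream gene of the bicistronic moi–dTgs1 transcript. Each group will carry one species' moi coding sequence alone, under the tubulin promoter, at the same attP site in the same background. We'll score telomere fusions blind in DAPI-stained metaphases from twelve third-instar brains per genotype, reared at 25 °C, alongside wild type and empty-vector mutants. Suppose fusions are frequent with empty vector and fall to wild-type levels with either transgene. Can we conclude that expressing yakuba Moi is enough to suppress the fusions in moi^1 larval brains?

The first concern with a bicistronic locus is whether the fusions reflect loss of Moi or a side effect on dTgs1. Your transgenes carry only the moi coding sequence, so rescue by the melanogaster version shows that supplying Moi is enough without additional dTgs1. The empty-vector mutants exclude suppression by the vector or landing site, and the shared background makes a stray modifier an unlikely explanation.

A more plausible way to be misled is that yakuba Moi works poorly with its melanogaster partners, but the tubulin promoter supplies enough to compensate. Likewise, because moi^1 is a point mutation, residual mutant protein might contribute to protection when the yakuba protein is present. These possibilities would matter if you claimed that the orthologues are equivalent at native levels, or that yakuba Moi works in the complete absence of the host protein. Your claim is only that expressing it suppresses fusions in moi^1 brains, which would be true in either case.

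Could fusions disappear without telomeres being protected? That might happen if the transgene killed or arrested the affected cells before metaphase. However, you are scoring fusions among cells that do reach metaphase, and every cell carries the mutation. Selection would have to remove nearly all cells with fusions while leaving a scorable population of normal divisions, which is far-fetched, especially when such cells readily reach metaphase with empty vector. Blind scoring deals with observer bias, and twelve brains per genotype is ample for a drop from frequent fusions to the near-zero wild-type level, even with the brain as the unit of replication.

So yes, that result would show that expressing yakuba Moi is enough to suppress the fusions in moi^1 larval brains under your conditions. I see little risk in the conclusion as you have worded it, and you can go ahead as planned.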